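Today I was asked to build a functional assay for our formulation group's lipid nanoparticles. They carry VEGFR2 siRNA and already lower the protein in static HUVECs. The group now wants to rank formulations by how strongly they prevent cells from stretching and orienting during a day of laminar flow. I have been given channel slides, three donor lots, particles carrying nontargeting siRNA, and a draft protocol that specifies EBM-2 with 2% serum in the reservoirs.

This ranking works only if the cells need VEGFR2 to change shape, and in the drafted medium they probably will not. Excellent delivery could score as failure. I need M199, where losing the receptor impairs alignment and elongation even without growth supplements. Seeing shear-induced phosphorylation in EBM-2 would not rescue the draft, because activation occurs there without dependence. Nor can I count on added VEGF to fix it.

The medium effect rests on little evidence and has no known mechanism, so I will confirm it first using conventional transfection.

1. I will prepare nontargeting, VEGFR2 and Tie-2 knockdowns, seeded at 100,000 cells/cm² on fibronectin and given 48 hours in EGM-2.
2. I will split each donor's slides between M199 and EBM-2, both with 2% serum and antibiotics. After four hours, I will start 24 hours at 15 dyn/cm².
3. I expect Tie-2 loss to blunt both responses in either base, showing that I can detect a defect. I must watch those slides for mild cell loss in M199.
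4. For every channel, I will fit ellipses to over 500 VE-cadherin outlines spanning at least five fields. I will summarize major axis over minor axis, and keep the parallel and perpendicular fractions apart.
5. I will test the interaction of medium with knockdown and use the effect sizes to choose replication for the ranking.

If M199 separates the controls, I will compare the particles there, each against its nontargeting version and alongside a blot. My fallback is M199 containing 20% fetal bovine serum, 50 µg/mL endothelial cell growth supplement, 100 µg/mL heparin and 1% penicillin/streptomycin, run at 12 dyn/cm².

Should a carrier seem to change shear sensitivity, I will try several magnitudes, since overstimulation can also worsen alignment. My report will apply to HUVECs in that medium under laminar flow, and will make no prediction about living vessels.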